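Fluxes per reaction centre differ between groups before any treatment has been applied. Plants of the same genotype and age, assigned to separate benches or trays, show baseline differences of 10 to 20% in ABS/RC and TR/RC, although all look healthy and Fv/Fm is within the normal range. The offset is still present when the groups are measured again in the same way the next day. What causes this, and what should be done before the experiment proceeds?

The likeliest cause is a measurement difference that follows the groups. Fluxes per reaction centre depend on the pulse intensity reaching the leaf, whereas Fv/Fm barely does, so different instruments, settings, clips or dirty optics can produce a repeatable offset. Measuring the benches in a fixed order can do the same through time of day or dark adaptation. The other main candidate is real acclimation to bench differences in light, temperature or watering.

To separate these, compare the file headers, then remeasure eight to ten plants per group in alternating order. Use one clean instrument, one pulse setting (about 3,000 µmol photons/m²/s), 30 minutes of dark adaptation and leaves of matching age and position. If the offset disappears, keep that protocol and repeat the baseline.

If it remains, check light and temperature at canopy height, along with pot weights. Even out what you can, randomise plants across benches and allow one to two weeks before repeating the baseline.

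Either way, put every treatment on every bench or tray and include that as a block in the analysis. If you cannot wait, use this blocked design with each plant's baseline as a covariate. Avoid giving each treatment its own bench, because no later correction can reliably separate the two effects.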